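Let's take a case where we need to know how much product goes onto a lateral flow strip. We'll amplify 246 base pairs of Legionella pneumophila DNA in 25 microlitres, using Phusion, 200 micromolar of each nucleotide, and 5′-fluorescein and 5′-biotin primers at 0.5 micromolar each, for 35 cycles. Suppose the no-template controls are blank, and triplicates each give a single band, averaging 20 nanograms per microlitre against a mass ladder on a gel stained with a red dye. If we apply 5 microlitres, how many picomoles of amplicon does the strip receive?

We apply 100 nanograms, and at about 650 grams per mole per base pair our amplicon weighs roughly 160,000 grams per mole, giving about 0.63 picomoles. Could the fluorescein brighten the band and inflate that estimate? Each molecule carries just one fluorescein against dozens of bound stain molecules, so its contribution should be small beside the uncertainty of reading a mass ladder. The two labels add less than 1% to the mass. The yield is also plausible, since about 3.1 picomoles in the whole reaction uses a quarter of the 12.5 picomoles of each primer. We can therefore take it that the strip receives about 0.6 picomoles of amplicon.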